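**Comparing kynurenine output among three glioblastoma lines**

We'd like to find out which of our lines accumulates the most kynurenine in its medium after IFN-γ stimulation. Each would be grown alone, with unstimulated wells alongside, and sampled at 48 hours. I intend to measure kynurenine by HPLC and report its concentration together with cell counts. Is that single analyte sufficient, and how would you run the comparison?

**Best answer**

Yes, it is sufficient. Downstream metabolism becomes an issue when you add kynurenine to cells and try to explain their response. In GM-CSF-grown mouse M2 macrophages, for example, it raises CD206 and T-cell suppression only after conversion, and a one-week readout largely misses the effect. That work needs a day 9–10 reading, an enzyme block and a quinolinate comparison.

In your experiment, kynurenine is itself the quantity of interest, and you are attributing no biological effect to it. Whatever the cells consume is already reflected in the net accumulation you want to compare.

1. Seed the lines so that they will be similarly confluent at collection. Use the same medium volume and serum lot throughout, so that all start with the same tryptophan supply.

2. Replace the medium and add one fixed concentration of IFN-γ or vehicle. Include cell-free wells to measure background kynurenine.

3. At 48 hours, collect the medium and spin out debris. Count the viable cells in each well, because IFN-γ can affect growth and survival unequally across lines.

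4. Precipitate protein with the same acid treatment for every sample, centrifuge, and keep the clear supernatant cold and protected from light.

5. Prepare kynurenine standards in matching medium and process them identically. Run the HPLC with detection near 360 nm, check recovery with a spiked sample, and dilute anything above the calibrated range.

6. Subtract the cell-free background and report the concentration. For a comparison adjusted for cell number, multiply the concentration in µM by the volume in mL to get nanomoles, then divide by the viable cell count in millions.

7. Repeat with independent passages, showing stimulated and unstimulated values for each line.

Go ahead with the kynurenine-only assay, and rank the lines by their net accumulation at 48 hours.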